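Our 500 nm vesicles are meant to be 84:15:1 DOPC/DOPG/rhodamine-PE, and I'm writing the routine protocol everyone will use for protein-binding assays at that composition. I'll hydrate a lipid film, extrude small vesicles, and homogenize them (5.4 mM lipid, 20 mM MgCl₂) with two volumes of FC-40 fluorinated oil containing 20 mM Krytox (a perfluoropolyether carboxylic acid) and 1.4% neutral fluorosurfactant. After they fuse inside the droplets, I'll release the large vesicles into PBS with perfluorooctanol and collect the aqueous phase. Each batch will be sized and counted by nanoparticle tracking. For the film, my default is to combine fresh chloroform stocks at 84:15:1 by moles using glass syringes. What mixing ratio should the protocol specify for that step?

Fresh stocks and glass syringes should give you an accurate film, and these fluid, miscible lipids should pass through hydration and extrusion together. The question is whether they also pass through the emulsion together.

FC-40 is a very poor solvent for phospholipids, and the neutral surfactant has no charge with which to select among them. Krytox, however, does more than attract vesicles to the droplet surface. It is an oil-soluble carboxylic acid that can carry binding partners into the fluorous phase. The Mg²⁺ bridges that drive fusion favor DOPG over DOPC, and could hold it at the interface or in the discarded oil. Rhodamine-PE is also anionic and could be lost similarly.

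There is enough Krytox for this to matter. Your aqueous phase contains about 0.8 mM DOPG, while two volumes of 20 mM Krytox supply roughly 50 molecules per DOPG, with magnesium in about 25-fold excess. Release into PBS may return some bound lipid, but needn't return all three equally. Krytox or perfluorooctanol could also remain in the bilayer, altering its charge or packing.

Nanoparticle tracking would miss these changes, since vesicles with 8% and 15% DOPG could have identical sizes and counts yet bind protein very differently. Selective loss is a risk whose size can't be calculated from the recipe, so adding extra DOPG now would be guessing.

I would therefore leave the protocol's ratio provisional until you have calibrated it. Make three pilot batches at 84:15:1 and compare the starting and released vesicles by quantitative LC-MS, measuring all three lipids, and check for fluorinated residue by fluorine NMR. Then specify the film ratio shown to yield 84:15:1 in the released vesicles, keeping your default only if the composition survives the process.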